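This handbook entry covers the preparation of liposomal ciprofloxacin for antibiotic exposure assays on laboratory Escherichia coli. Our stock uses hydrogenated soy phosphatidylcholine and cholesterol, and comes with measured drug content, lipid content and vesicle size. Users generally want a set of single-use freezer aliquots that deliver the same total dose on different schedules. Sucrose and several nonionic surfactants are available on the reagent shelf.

1. **Select polysorbate 20 or Brij 30.** Sucrose alone does not guarantee a usable thaw. Polysorbate 80, sorbitan monolaurate, sorbitan monooleate and poloxamers L44 and L62 can agglomerate the lipid in its presence. The cause is unknown, so test-freeze even a close substitute.

2. **Plan for a burst followed by slow delivery.** Freezing crystallizes the entrapped antibiotic, leaving less in solution to drive release. Expect around half the unfrozen rate, even with surfactant. For faster delivery throughout, use unfrozen liposomes with 0.2–0.4% polysorbate 20 under hypotonic conditions.

3. **Dilute to 12.5 mg/mL drug with 90 mg/mL sucrose.** Aim for about 4:1 sucrose to lipid by weight, because half that ratio can allow clouding after thawing.

4. **Prepare several surfactant levels.** Polysorbate 20 at 0.05%, 0.1% and 0.2% frees roughly a tenth, a sixth and a third of the dose. Brij 30 at 0.05–0.3% frees up to about a fifth, but enlarges the vesicles. Include unfrozen and surfactant-free frozen controls to distinguish the two treatments' effects.

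5. **Mix, wait thirty minutes, and freeze 1 mL portions in liquid nitrogen.** Leakage can be greater and less reproducible at −50°C.

6. **Thaw at room temperature, vortex, and inspect.** Look again after thirty minutes, since clouding can be delayed. Discard tubes with deposits or rising turbidity.

7. **Assay free drug promptly.** Choose the surfactant level from this value, because most leakage happens during freeze-thaw. At pH 6, escaped drug can crystallize within a day.

8. **Measure release at 37°C.** Calculate 100 × (R30 − R0)/(100 − R0) from the percentages free at zero and thirty minutes. This prevents a large burst from passing for a fast rate.

These expectations come from limited testing of one formulation in 50% serum, so verify them in your culture medium.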